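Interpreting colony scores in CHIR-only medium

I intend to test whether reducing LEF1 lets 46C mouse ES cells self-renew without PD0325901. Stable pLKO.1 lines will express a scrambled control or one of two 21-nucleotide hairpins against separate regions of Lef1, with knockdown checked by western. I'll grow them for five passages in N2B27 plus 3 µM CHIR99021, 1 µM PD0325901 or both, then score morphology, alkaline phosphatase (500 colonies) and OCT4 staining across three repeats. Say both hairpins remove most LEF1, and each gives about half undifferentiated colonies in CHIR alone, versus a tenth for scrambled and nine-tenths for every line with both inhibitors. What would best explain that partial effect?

The natural reading is that lowering LEF1 replaces part of what PD0325901 does. CHIR stabilises β-catenin, which supports self-renewal by relieving TCF3 repression but can also drive differentiation genes through LEF1. Removing most LEF1 would weaken that second response.

Off-target silencing could mimic this, but two hairpins against separate regions should have largely different unintended targets. They would each have to raise undifferentiated colonies from a tenth to about half by coincidence, while both also depleting LEF1. That is unlikely. The scrambled line controls for the vector and selection, and the equal scores with both inhibitors argue against a general difference in line quality.

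The LEF1 explanation holds. Knockdown closes about half the gap between 10% and 90%, and the remainder is best explained by MEK/ERK signalling, which stays active in CHIR alone and promotes differentiation through other routes. Residual LEF1 may contribute too, so half is not necessarily the ceiling for complete loss. Reducing LEF1 thus partly relieves the need for MEK inhibition.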